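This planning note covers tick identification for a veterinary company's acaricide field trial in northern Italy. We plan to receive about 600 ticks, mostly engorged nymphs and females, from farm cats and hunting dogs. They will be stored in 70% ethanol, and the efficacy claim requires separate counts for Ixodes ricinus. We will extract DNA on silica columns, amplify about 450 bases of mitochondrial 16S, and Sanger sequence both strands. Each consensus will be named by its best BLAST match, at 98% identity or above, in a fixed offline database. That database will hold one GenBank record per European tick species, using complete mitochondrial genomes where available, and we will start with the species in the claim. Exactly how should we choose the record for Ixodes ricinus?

My first thought is to take the RefSeq mitochondrial genome labelled Ixodes ricinus. But only about 450 bases will be compared, so extra length buys nothing, and RefSeq status guarantees neither correct identification nor a typical haplotype.

The threshold allows about 450 × 0.02 = 9 differences. An unusual reference could use up most of that allowance before local variation is counted. Records also compete for the best match, so adding a close relative could take true ricinus out of the count. That matters because I. inopinatus has very similar 16S, and inopinatus-like mitochondria occur in ticks whose nuclear genomes are ricinus. Even a correctly named genome could therefore represent the wrong lineage for my purpose.

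Could the specimens cause more trouble than the reference? Host blood should not dominate with tick-directed primers, ethanol preserves enough DNA for this short product, and reading both strands controls base errors. Other likely ticks, such as I. hexagonus, are comfortably distant. None of that protects against a poor reference, whose effect would repeat across the whole trial.

I would therefore choose by the amplified segment. I would download the candidate mitochondrial genomes and a few dozen 16S records from morphologically identified ricinus, drawn from independent submitters and including northern Italy. I would trim them to the amplicon without primers and align them with inopinatus, gibbosus and persulcatus. Within the main ricinus cluster, I would select the record with full coverage, no ambiguous bases and the smallest average distance to the others. A complete genome wins a tie, but otherwise I would accept a partial record, then freeze its accession and version.

Before locking the database, I would query it with the remaining ricinus sequences to confirm that they pass and return the right name. I would also specify beforehand that inopinatus-like matches are reported as unresolved within the ricinus group.

I am fairly confident this will name the great majority correctly. The RefSeq record may qualify, but I cannot tell without that alignment.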